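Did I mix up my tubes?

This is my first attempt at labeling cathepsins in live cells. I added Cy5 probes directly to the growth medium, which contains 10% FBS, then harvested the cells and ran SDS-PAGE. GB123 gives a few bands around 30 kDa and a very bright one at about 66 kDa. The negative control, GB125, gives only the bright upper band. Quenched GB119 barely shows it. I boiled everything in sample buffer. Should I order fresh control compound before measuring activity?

Best answer: Don't reorder on this evidence. That upper band is most likely albumin from your FBS. GB123 and GB125 both label it strongly, with no need for a reactive warhead, and the fluorescence makes it through a denaturing gel. Why it survives is unknown, but it means that you cannot treat every band as proof of reaction. GB119 gives much less, apparently because albumin leaves its quencher attached.

Your control lacks the lower bands, which is what matters. Now add an inhibitor comparison. Give the cells 50 µM JPM-OEt or 0.1% DMSO for an hour, then 1 µM probe for four hours. True cathepsin bands should fade while the upper one stays. Measure each band that is both inhibitor-sensitive and missing from the GB125 lane. Boxing the entire lane would inflate your activity estimate.

To test the serum explanation, incubate probe in complete medium without cells and run that alongside. This is a sensible check, though not a validated one. If you switch to GB119, remember that it can overlook cathepsin B.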